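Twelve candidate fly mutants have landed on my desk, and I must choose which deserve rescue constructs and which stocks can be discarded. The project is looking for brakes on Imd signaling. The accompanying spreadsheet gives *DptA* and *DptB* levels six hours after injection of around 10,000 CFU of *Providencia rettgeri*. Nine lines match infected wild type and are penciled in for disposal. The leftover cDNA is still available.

Every proposed rejection rests on Diptericins during a heavy infection, when they can be blind to a missing brake. I will keep all twelve stocks and rank them by *Attacin D* relative to infected wild type. With this bacterium, *AttD* retains room to increase and lacks the Toll input that can disguise loss of a Relish-only repressor, although another stimulus could change that. Not every lab finds the same pattern, so nothing gets discarded until an infected *pirk* control shows excess *AttD* in our hands.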